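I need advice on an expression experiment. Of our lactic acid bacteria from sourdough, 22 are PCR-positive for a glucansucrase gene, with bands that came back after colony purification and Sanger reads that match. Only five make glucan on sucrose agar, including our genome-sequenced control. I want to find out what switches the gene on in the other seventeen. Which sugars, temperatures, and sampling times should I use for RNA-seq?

Hold the RNA-seq until you know those seventeen have a gene to switch on. They may be noncarriers accompanied by a little template from the dough. That can keep giving correctly sequenced bands through five rounds of colony purification.

Take equal amounts of genomic DNA from early pure stocks and quantify the glucansucrase gene and a single-copy housekeeping gene by replicate qPCR. Run your sequenced producer, a known negative, and an extraction blank alongside, and inspect the melts. For each assay, find E = 10^(−1/slope) from Cq versus log10 input, then raise E to the power of the producer's Cq minus the isolate's. Divide the target result by the housekeeping result.

A ratio around 1 or higher earns an isolate a place in the induction experiment. At roughly 0.001 or less, drop it, since lack of the gene would explain its phenotype. Retest individual colonies for ratios in between. These thresholds are provisional, so confirm with a few genomes, and design growth conditions only for nonproducers that prove to be carriers.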